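When a method sees only some forms of a thing, its subtotal is easily mistaken for the whole.

I have been reading about IB4, a stain for the brain's microglia. In mixed rat cultures, it marks round cells brightly but can leave branched ones barely above background, so the population is undercounted.

Likewise, magnetic resonance measurements of red cell calcium uptake run low if only a calcium binder's two familiar peaks are counted. A third form, probably protein-bound, also carries calcium but is too broad to see at room temperature.

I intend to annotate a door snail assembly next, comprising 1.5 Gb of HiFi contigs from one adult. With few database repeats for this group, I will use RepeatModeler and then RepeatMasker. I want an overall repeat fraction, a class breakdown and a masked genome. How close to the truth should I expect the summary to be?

Interspersed elements and short tandem units are my round cells and sharp peaks. Long satellite arrays are the form that fades away, since both programs can overlook them. I could lose most tandem sequence and get a low total, by an amount that neither analogy predicts.

So I will hardmask the interspersed repeats in a copy, run Tandem Repeats Finder with a maximum period of 500, and try 2000 on one long contig. Class shares depend on the pipeline, so I will bracket them using HiTE. I will merge the tandem hits with RepeatMasker's, and use that set for both the overall fraction and the softmask.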